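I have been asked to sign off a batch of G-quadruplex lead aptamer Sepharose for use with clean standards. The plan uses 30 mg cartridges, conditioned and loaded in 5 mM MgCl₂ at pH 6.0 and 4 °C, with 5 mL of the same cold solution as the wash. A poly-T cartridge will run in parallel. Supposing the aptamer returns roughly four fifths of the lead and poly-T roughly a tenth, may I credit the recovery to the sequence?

When would that reading mislead me? It would if I were loading in dilute HEPES, MES or NaCl, where DNA with no aptamer sequence also retains lead. Even rejection of cadmium and cobalt would not settle it, since some potassium-containing salines manage that while leaving lead on control DNA.

This plan, though, puts poly-T through identical handling, and on the stated supposition it returns very little. If the beads or any attached DNA were enough, both cartridges would give high recoveries. The medium is also plain, cold magnesium chloride with a full wash, in which a gap of this size is what I should expect. I have nothing to redesign.

My bench order will be as follows.

1. I will pack 30 mg of each sorbent and chill the standards and the 5 mM MgCl₂, pH 6.0, to 4 °C.
2. I will condition each bed with 5 mL of that solution.
3. I will apply 1 mL of standard containing 30 ng of lead in the same medium and save the flow-through. Unspiked medium gets its own run on each sorbent.
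4. I will rinse five times with 1 mL of cold medium, saving the rinses. Stopping after one would blur the difference between the cartridges.
5. I will release the lead at room temperature with three 250 µL additions of 1 mM EDTA, pH 6.0, letting each stand for seven minutes. The warmth and the waiting both speed release.
6. I will measure lead in every fraction and calculate recovery as eluted lead, less the blank, divided by the 30 ng applied.

The sign-off concerns lead recovery from clean standards, which is exactly what this run examines. If the two cartridges behave as supposed, I will attribute the high recovery to the aptamer sequence and release the batch.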